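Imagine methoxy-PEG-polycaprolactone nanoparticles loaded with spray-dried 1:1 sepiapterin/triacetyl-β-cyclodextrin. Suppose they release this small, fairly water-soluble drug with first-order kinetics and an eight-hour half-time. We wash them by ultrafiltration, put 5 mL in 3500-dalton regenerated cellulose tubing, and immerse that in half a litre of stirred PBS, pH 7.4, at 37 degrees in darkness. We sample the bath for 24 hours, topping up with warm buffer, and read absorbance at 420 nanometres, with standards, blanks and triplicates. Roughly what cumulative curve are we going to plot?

Let's draw two steps in series: drug leaves the particles, then crosses the tubing. Could the tubing set the pace? Sepiapterin is only 237 daltons, far below the cutoff, and has little reason to stick to cellulose. We would roughly expect a stirred bag to empty with a half-time of tens of minutes to an hour. It would need several hours to rival the particles, so we get only a short lag. The hundredfold larger bath leaves about 1% inside at equilibrium.

Could we lose the signal? Sepiapterin can degrade, but darkness removes photolysis, and it is much less readily oxidized than tetrahydrobiopterin. Slow loss may trim the late points. Dilution also matters: each milligram released gives an absorbance of roughly 0.09 in a 1 cm cell, so a small load calls for a longer path. A bag of free drug would check both lag and recovery.

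After correcting for withdrawn samples, we should plot a smooth, flattening curve close to 100 × (1 − 2^(−t/8)), with t in hours. That gives about 16% of the washed particles' load at 2 hours, 29% at 4, 50% at 8, 65% at 12 and 88% at 24, with our measured points running a little below, especially early on.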